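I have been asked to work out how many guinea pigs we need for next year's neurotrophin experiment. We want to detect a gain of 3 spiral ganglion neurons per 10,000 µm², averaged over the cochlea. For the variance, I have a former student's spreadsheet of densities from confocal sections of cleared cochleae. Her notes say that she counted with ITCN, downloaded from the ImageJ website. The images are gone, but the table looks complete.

Her standard deviation cannot go straight into my calculation. That download reportedly has no threshold setting, runs at 0.0 and finds about 1.6 times as many neurons as a person would. Inflated densities have an inflated spread, so I would request too many animals. I will multiply each whole-cochlea density by 0.63 and recalculate the standard deviation. The factor rests on limited evidence, so my sample size is provisional. For the new cochleae, I will use the UC Santa Barbara version at threshold 0.1 and check it against blind hand counts.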